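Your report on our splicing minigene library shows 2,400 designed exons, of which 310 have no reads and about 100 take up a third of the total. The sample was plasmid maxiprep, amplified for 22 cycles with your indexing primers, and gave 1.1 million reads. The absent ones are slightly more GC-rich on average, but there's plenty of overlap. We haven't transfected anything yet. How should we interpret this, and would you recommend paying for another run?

I wouldn't pay to resequence the same sample. At about 460 reads per design, depth doesn't explain 310 zeros. The library is probably skewed, but with 87% detected, it may well be usable.

There are three causes to consider:

- Skew from pool amplification or cloning is likeliest. Even a balanced insert can come out uneven through unequal ligation, too few transformants or overgrowth of some clones. Check your records, and if you had under about 100 colonies per design, reclone from the original pool with 10 to 12 PCR cycles, aiming for 250,000 or more. Keep liquid outgrowth short, and sequence the new plasmid before using it.
- The 22 indexing cycles may have exaggerated the skew, though the weak GC trend argues against strong GC bias. To test this, prepare duplicate libraries from 10 to 20 ng of plasmid with 10 to 12 cycles, and spike them into a shared run. If the same exons stay missing, the problem is in the plasmid. Include any leftover insert to see whether they were lost before or during cloning.
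- Some designs may be lost systematically. Check this first, since it's free: search the absent exons for your cloning enzyme sites, and look for them among unmapped or multimapping reads. Internal sites need redesign or another enzyme, while mapping losses only need reanalysis.

If most exons have at least 50 to 100 reads, including your controls and key comparisons, go ahead and transfect. Splicing is measured as a ratio within each construct, so skew mainly costs precision for rare ones. Any essential absentees can go in a small supplementary pool.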